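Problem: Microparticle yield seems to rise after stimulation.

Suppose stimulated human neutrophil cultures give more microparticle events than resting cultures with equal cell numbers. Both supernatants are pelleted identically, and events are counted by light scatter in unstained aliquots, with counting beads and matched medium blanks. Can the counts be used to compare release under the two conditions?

These events arise when particles cross the laser and scatter enough light to trigger the detector. Antibody measurements need extra care, because microparticles can stain above isotype for antigens their source cells lack. Those measurements call for identically processed particles from at least two antigen-negative cell types. Your aliquots are unstained, however, so antibody signal contributes nothing to the count.

Use the same scatter gate throughout, confirm that counts fall in proportion to dilution, convert to concentration with the counting beads and subtract the blanks. Compare the detectable particle yields across replicate cultures as usual.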